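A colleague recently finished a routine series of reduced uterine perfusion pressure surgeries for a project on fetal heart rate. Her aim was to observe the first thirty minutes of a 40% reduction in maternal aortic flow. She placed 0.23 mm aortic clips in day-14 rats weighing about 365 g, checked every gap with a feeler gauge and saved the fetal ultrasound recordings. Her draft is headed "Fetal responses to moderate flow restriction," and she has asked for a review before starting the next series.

Written up as it stands, the draft would attribute to moderate restriction the effects of an almost closed aorta. In dams of this size, a 0.23 mm clip can be expected to cut distal flow by roughly 85% on placement. The gauge confirms width but says nothing about flow. The commonly quoted 40% does not hold for the aorta in those first minutes, and neither pressure readings nor later tissue perfusion can justify it.

She should relabel the completed series as severe restriction and state that flow was not measured. The 85% estimate has a thin evidence base, so she should check her own clips with a probe before attaching any number to them.

For the next series, she should first specify the vessel, quantity and time, which here means distal aortic flow directly after placement. Any calibration she borrows must agree on all three. A reasonable first gap is 0.43 mm, with 0.38 and 0.48 mm spacers ready because that value derives from older work.

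Next, she should instrument pilot dams with a transit-time flow probe downstream of the clip site, between the renal arteries and the iliac bifurcation. Recordings should cover ten minutes before and five minutes after clipping at an unchanged depth of anesthesia. Each animal's percentage reduction is 100 × (1 − flow after / flow before). She should ease the gap open for reductions above 40% and tighten it for those below 35%, always by small amounts, since flow changes disproportionately with width. A different dam size or clip design will require a fresh pilot.

Finally, she should document hindlimb function, fetal survival and maternal blood pressure. The wider clip suits her question, but she cannot assume that it reproduces the hypertension of the conventional operation.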